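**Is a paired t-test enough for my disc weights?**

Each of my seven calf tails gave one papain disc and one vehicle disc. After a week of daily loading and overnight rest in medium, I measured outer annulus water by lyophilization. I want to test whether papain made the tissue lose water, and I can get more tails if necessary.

**Best answer:** Testing papain against vehicle is the usual choice, but it cannot reveal which group changed. Vehicle outer annulus may swell past its fresh water content, making papain tissue at native hydration seem dried out. With new tails, randomly assign discs from each to both treatments and to sampling on dissection day. Estimate each treatment minus that baseline within animals. A clearly negative papain difference supports water loss, while a positive vehicle difference shows swelling. Reports are few and conflicting, so pilot the fresh-versus-vehicle comparison in your own rig.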